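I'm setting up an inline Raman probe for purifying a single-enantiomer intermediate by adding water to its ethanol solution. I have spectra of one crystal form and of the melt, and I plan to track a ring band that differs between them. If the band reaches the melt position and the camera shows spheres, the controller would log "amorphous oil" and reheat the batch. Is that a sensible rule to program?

Validate it first, because crystalline material can pass either test. Dried (S)-ibuprofen precipitate contains a crystal form with the same marker position as the melt. That drug also gives wet spheres that look like droplets but contain crystals. Whether your intermediate does either is something to settle in a development batch.

Pull wet samples at first cloudiness and late in the hold, taking suspension and settled material separately. Compare full particle spectra with your melt and crystal references, allowing for ethanol, which contributes strongly in the useful 2850–3100 cm⁻¹ region. Then rotate the same particles between crossed polarizers. This matters most, as it tests for order without relying on your library.

If particles with the melt's band light up, or have additional or narrower peaks, drop that band as your trigger and confirm by powder diffraction. Add any new form to the library.

Have the probe save whole spectra, and program it to log "unassigned phase" until your samples both match the melt throughout and show no order.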